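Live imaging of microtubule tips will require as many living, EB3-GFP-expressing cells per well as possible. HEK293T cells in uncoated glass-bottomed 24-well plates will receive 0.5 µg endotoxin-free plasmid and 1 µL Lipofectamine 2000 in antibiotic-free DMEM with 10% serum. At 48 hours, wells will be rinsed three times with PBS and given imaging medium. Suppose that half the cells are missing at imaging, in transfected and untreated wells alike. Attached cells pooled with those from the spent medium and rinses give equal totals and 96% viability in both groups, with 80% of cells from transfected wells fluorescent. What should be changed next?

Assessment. Lipofectamine 2000 can injure membranes as well as deliver DNA, and excess EB3-GFP can disturb microtubules, so either could cost cells. Neither explains an equal loss from untreated wells. Matching totals and 96% viability also argue against appreciable killing or growth arrest, particularly because the counts include floating cells. Reducing the dose would therefore recover little. Nor is delivery the main limitation, since raising the fluorescent fraction from 80% to perfection would add only a quarter more usable cells, whereas retaining the missing half could double them.

Exhausted medium or overgrowth by 48 hours could affect both groups alike. Starvation severe enough to remove half the culture should, however, leave many dead cells in the pooled sample. With viability so high, the missing cells are evidently alive and have simply lost their hold on the surface.

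That leaves the glass and the rinses. Glass provides good optics but, uncoated, offers HEK293T cells a poor grip. PBS clears away old medium, yet each addition also applies shear, and the usual formulation without calcium and magnesium withdraws ions needed by cadherins and integrins. Three rinses come close to a method for harvesting this line. Because spent medium and rinses were pooled, the counts cannot show whether cells lifted before or during washing, but stronger attachment addresses both, so separating those fractions would not alter the decision. A coating could affect spreading, although it would do so across all wells, and a thin adsorbed layer should not obscure microtubule tips.

The next change is therefore to coat the glass with poly-D-lysine before seeding, leaving the transfection conditions as they are. Unbound polymer should be washed off thoroughly because it is toxic in solution, and the three PBS rinses should give way to one gentle exchange with warm imaging medium. Detachment is very likely the cause, and a substantial gain in living fluorescent cells is expected, even if retention falls short of complete.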